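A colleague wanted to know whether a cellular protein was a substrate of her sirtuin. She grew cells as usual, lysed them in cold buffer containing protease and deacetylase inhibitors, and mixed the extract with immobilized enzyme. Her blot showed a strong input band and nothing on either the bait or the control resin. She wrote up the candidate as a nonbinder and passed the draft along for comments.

Repeat the experiment with cells given 10 mM nicotinamide for the 24 hours before harvest, next to cells given vehicle. The inhibitors in her buffer could protect only those acyl groups still present at lysis. If cellular sirtuins had removed them earlier, she offered the enzyme its product, which often binds weakly. Her input band establishes that the protein was there and leaves its modification state unknown.

She should put both lysates over bait and tag-only resin and judge each eluate against its own input, because treatment can alter expression. To see whether the exposure worked, she should immunoprecipitate the candidate from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A, then probe for several acyl groups. An acetyl-lysine blot alone could miss the change. If the cells suffer or acylation stays flat, dose and time need adjusting.

A rescue is not assured, since the evidence for this remedy is limited. If binding appears, a direct deacylation assay should follow. For now, the draft should call the result inconclusive.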